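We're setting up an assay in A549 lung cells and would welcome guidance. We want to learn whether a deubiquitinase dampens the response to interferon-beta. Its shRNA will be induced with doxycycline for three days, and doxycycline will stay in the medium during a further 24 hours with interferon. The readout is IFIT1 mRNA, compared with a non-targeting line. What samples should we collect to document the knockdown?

Start from the fact that you will remove something and then apply a treatment whose effect on that removal is untested. Keeping the silencing tool switched on doesn't prove that its target stays down. Should the treatment replenish the target, your groups would become more alike just when you need them to differ. IFIT1 could then look the same in both lines, and you would wrongly decide that the enzyme has no role.

This can happen at the mRNA level with another stimulus. In breast cancer cells, a transcript held down by shRNA can regain part or all of its normal level within 24 hours of poly(dA:dT), while staying level in controls. It isn't established that interferon is responsible, so take this only as grounds for checking your system.

Collect four groups at the final harvest: both lines, each with and without interferon, all on doxycycline. Measure the deubiquitinase and IFIT1 in the same RNA, and save lysate for a blot. Report knockdown separately for untreated and treated cells, each against its matching non-targeting sample. If interferon largely abolishes the depletion, don't interpret an unchanged IFIT1 response. Repeat the comparison in cells with the deubiquitinase gene knocked out.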